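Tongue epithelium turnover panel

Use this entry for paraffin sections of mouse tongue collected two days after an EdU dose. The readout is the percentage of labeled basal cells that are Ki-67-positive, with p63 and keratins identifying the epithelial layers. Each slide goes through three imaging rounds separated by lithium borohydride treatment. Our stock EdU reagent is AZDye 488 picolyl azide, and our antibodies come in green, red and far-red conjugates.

1. Image all green antibodies before clicking. Clicked AZDye 488 outlasts repeated bleaching, so later green stains look falsely positive in labeled nuclei.
2. Bleach for 15 minutes at 1 mg/mL, then reimage. Antibody-bound Alexa Fluor 488 should disappear, and any remnant could mimic EdU.
3. Perform the click now, because previous borohydride exposure does not hinder it.
4. Use only red or far-red antibodies afterward, since EdU keeps the green channel.
5. If Ki-67 followed EdU in green, redo it in another color on a neighboring section, because that overlap is uninterpretable.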